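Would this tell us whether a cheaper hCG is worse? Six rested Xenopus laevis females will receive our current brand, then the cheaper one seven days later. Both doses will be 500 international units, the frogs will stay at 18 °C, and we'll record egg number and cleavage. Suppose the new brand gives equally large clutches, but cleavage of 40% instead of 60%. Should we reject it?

Top answer: Most people would ask about unequal dosing, but you have matched the brands in activity units.

What remains unmatched is order. When one product always goes second in the same subjects, it inherits any after-effect of the first round, even if output looks normal. Your cheaper hormone is always given to recently ovulated frogs, so it is likely to look worse than it is, and you might reject a good supplier.

Your supposed result is about what to plan for with no change of brand. A second induction at seven days gives roughly as many eggs, with perhaps two-thirds of the cleavage proportion. The yield is the firmer finding, and the reason for the drop is unknown. Randomise rested females between brands and induce them on one day, using a shared sperm preparation. Keep clutches separate, and use as many females per brand as you can justify, because individual cleavage rates vary enormously.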